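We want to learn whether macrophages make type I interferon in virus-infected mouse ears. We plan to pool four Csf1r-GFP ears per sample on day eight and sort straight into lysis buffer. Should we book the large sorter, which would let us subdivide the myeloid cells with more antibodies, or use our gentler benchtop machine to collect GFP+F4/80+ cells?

The simpler sort lets a label define a cell type at a stage when it may no longer be exclusive. Whatever else lights up then contributes its behaviour to the result. In fly ovaries, a green label meant for mutant cells also appears in normal cells at later stages, probably because its repressor is overwhelmed, and so strong defects look weak.

Your mechanism differs, but your tube would be mixed too. By day eight, Ly6G+ cells can outnumber the monocytes that preceded them. They produce type I interferon, which you would attribute to macrophages.

Book the large sorter. These cells are unlikely to come from monocytes, yet they can combine Csf1r-GFP, F4/80, CD68 and mononuclear shape, so even a CD68 stain and a cytospin wouldn't rescue the benchtop sort. Add Ly6C and the Ly6G antibody 1A8. From CD11b+ singlets negative for CD19, CD90 and NK1.1, collect Ly6C+Ly6G− and Ly6C+Ly6G+ cells separately, and measure interferon in both. Ideally, confirm the assignments in separate CX3CR1 reporter mice.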